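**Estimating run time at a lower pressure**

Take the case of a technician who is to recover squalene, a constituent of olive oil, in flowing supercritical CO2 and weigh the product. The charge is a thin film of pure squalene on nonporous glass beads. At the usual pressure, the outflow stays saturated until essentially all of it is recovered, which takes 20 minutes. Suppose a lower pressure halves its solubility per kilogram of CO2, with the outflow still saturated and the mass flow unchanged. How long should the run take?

Trading solvent strength for time needs care when the solute lies within plant tissue. With marigold faradiol esters, less ethanol or a lower temperature lowers the yield plateau, and doubling the run does not close the gap. Results differ between labs, so extra time for a plant powder is judged from the weaker condition's own cumulative curve. The possible explanations are that the matrix limits release, or that the remaining solute diffuses out very slowly.

Here the squalene lies on the surface of nonporous glass. There is no plant matrix to retain it and no particle interior from which it must diffuse, so neither explanation applies. Recovery is governed by how much the passing CO2 can carry, and the ordinary mass balance holds:

Time = solute mass ÷ (solubility × CO2 mass flow).

With mass in grams, solubility in grams per kilogram and flow in kilograms per minute, the answer is in minutes. Halving the solubility doubles the time needed to collect the same amount. The technician should run at the lower pressure for 40 minutes.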